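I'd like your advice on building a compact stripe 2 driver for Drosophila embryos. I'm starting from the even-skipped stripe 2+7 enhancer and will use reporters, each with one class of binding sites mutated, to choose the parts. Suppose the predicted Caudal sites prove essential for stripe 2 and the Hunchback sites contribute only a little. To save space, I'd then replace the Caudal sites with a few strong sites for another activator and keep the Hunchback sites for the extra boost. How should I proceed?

Settle what those parts do before swapping them. Your design treats both as activators, but in this enhancer the sequences at the Caudal sites protect stripe 2 from Hunchback. Without them, Hunchback silences it. You could be discarding the protection while keeping the repressor's sites. Single mutants conceal this, because Hunchback is doing little repressing as long as those sequences remain.

Add a reporter with both classes mutated, and measure it beside the unaltered enhancer and the two singles at a shared insertion site. Look for the Hunchback-site mutation to revive stripe 2 in the Caudal-site mutant while giving no gain in the intact background. You need that second observation because relief of ordinary repression can revive expression too.

Record the stripe's borders as well. The revived stripe extends too far anteriorly, probably in part because the Caudal-site mutations damage an overlapping site for the repressor Giant, so deleting both classes is no shortcut to a normal stripe. Keep the native Caudal-site sequences in your first driver, and choose what to trim after reading the four reporters.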